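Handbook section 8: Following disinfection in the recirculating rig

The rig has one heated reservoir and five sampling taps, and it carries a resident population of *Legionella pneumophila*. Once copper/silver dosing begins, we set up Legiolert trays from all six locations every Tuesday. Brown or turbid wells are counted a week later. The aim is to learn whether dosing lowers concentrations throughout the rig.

Keep every positive tray until its wells are confirmed. Other bacteria can colonize one tap and fill its trays weekly while the reservoir gives real positives.

1. Collect one liter per location, so there is surplus to concentrate for qPCR and BCYE agar plates.
2. Under BSL-2 containment, test randomly chosen large and small positive wells from every tray by species-specific PCR, because blanks and controls cannot identify the growth. If all n confirm, the one-sided 95% lower bound on the true fraction is 0.05^(1/n), or 74% for ten.
3. If all confirm, record the most probable number (MPN) and n. Otherwise, test the rest and recalculate from confirmed wells, or record "unquantifiable." Never scale by the confirmed fraction, because MPN is nonlinear.
4. Streak PCR-negative wells on BCYE and retest colonies to catch missed targets. Identify recurring interferents by 16S sequencing.
5. Compare each location's methods, because full trays with negative plates and sporadic qPCR detections suggest interference.
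6. Assess dosing from confirmed values only, since an interferent can imitate treatment failure.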